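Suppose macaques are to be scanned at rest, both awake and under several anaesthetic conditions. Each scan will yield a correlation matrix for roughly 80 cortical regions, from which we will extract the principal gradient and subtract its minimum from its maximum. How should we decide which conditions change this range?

That range is computed from a constructed graph. Thresholding determines each region's connection profile, and a kernel turns profile pairs into weights: cosine similarity c, or normalized angle, 1 − arccos(c)/π. Range therefore inherits both choices. In such macaque data, cosine or denser graphs make more contrasts significant than the default, while altering the normalization parameter alpha changes no conclusions.

Because scales also differ, sensitivity comparisons need d = state difference / scan-to-scan standard deviation.

So prespecify one primary analysis, and report d for normalized angle at 10% density (the default), 50% and 90%, plus cosine at 10%.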